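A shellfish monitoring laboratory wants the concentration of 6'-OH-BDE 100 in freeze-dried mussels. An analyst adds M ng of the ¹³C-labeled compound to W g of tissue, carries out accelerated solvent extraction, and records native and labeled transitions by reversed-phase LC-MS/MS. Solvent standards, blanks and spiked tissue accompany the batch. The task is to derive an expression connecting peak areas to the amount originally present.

Start with N ng of native compound. A fraction f transforms into an unidentified, slightly earlier-eluting OH-pentaBDE, as does a fraction g of the label. Accelerated solvent extraction enhances this with sediment. For mussels, confirm it by comparing extracted spikes with standards.

Parent areas are proportional to N(1 − f) and M(1 − g). Their ratio tracks N/M only when f equals g and measurable parent remains.

Product areas are proportional to Nf and Mg. If both forms respond alike, addition removes the unknown fractions, because N(1 − f) + Nf = N, and similarly for M. Therefore use

R = (native parent + product areas)/(labeled parent + product areas).

Because matrix moves retention, take both positions from each injection's labeled channel, admitting only coeluting native peaks with the confirmation transition. Identically integrated standards give R = a(N/M) + b, so C = [(R − b)/a] × M/W.

Similar response is an untested assumption, so check accuracy with the spiked tissue and report recovery. Also compare product shares between channels and flag product-only detections.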